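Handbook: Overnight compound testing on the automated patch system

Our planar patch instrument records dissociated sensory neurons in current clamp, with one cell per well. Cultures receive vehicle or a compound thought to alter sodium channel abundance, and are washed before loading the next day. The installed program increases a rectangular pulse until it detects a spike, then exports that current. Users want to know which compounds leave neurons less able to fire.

The installed program needs extending. A rectangular pulse can evoke one spike before sodium channels inactivate, so an active compound may resemble vehicle. Steps 3 to 5 matter most.

1. Pilot the current range in vehicle wells, checking that most cells fire to ramps below the ceiling. Start with 10 pA increments and a 1 nA ceiling for mouse neurons, or 100 pA and 10 nA for human neurons.
2. Finish recording within an hour of washing to limit recovery. Log resting potential and input resistance, then hold at −60 mV to standardize the starting voltage.
3. Program 1 s ramps in every well, raising the peak until firing is reliable or the ceiling is reached. Ramps test whether channels stay available during slow depolarization. Lock the duration, because slope affects the answer.
4. In the same wells, find rheobase with 1 s rectangular pulses. Disable the automatic stop and count spikes at one, two, three and four times that current, since weaker pulses may show no difference.
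5. Override any filter that rejects wells silent during ramps. If a pulse still evokes a spike, retain the cell as censored at the ceiling. Rejection would remove the strongest effects.
6. Judge compounds mainly by ramp rheobase and responder fraction, using Fisher's exact test for the latter. Repeat the rheobase comparison with responders only to see how much depends on silent cells.
7. Describe the firing change by classifying cells as single, repetitive or delayed spikers, with delayed meaning a latency of at least 100 ms at rheobase. Export first-spike half-width and fall time.
8. Test reversibility in sister cultures after 24 hours in normal medium, against equally old controls.

The inactivation explanation is inferred, and its extension from prolonged depolarization to compounds is uncertain. Include cultures given 30 mM KCl for 24 hours to check your platform's sensitivity.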